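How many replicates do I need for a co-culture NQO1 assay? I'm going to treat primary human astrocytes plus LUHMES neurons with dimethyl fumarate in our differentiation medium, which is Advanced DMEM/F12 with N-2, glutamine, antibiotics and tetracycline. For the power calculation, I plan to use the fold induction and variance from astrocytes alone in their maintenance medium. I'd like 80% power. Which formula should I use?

Get a different effect size before using any formula. Your differentiation medium raises basal, Nrf2-dependent NQO1 activity in astrocytes, and dimethyl fumarate gives roughly no induction in LUHMES co-cultures in it. You could be budgeting for an effect that is barely there.

First put astrocytes alone in maintenance medium, your differentiation medium and Neurobasal with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. After 24 hours, give 10 nM CDDO-Me or 0.1% DMSO for 30 hours. Assay dicoumarol-subtracted NQO1 with 1 and 2 µg protein. Compare vehicle activities directly, since fold changes conceal a raised baseline.

If your medium gives a high baseline and a flat response at both loads, change the base before adding replicates. Neurobasal/B-27 is the first to try, though it is unproven in LUHMES co-culture.

Then pilot the actual co-culture, confirming neuronal differentiation and dimethyl fumarate induction. Calculate log(treated/vehicle) for each independent culture. Enter the standard deviation of those values, and the smallest log induction you need to detect, into a paired t-test power calculation at 80% power.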